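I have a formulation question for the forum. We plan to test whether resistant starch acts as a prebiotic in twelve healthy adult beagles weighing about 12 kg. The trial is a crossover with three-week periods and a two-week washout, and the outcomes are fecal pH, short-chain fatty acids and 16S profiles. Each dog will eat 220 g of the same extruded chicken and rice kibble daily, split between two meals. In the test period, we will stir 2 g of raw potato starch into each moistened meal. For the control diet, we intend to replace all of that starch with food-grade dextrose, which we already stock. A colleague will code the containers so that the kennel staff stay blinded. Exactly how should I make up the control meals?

The obvious recipe is a gram-for-gram swap, so I want to know whether dextrose could itself affect the colon. Each dog would get 2 × 2 = 4 g daily, or 4 ÷ 12 = 0.33 g/kg. Could that saturate absorption and leave sugar to ferment? A healthy beagle already absorbs tens of grams of glucose from its kibble starch each day, so another 2 g per meal should disappear in the small intestine. That also makes osmotic loosening of the stool implausible.

Dextrose supplies more usable energy than resistant starch, but only about 4 g × 4 kcal/g = 16 kcal daily. Assuming 3.6 kcal/g, the kibble provides 220 × 3.6 = 792 kcal, making the addition 16 ÷ 792, or about 2%. I wouldn't adjust the ration for that, or for the small difference in the powders' moisture.

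Would digestible starch be a fairer control? It would be absorbed as glucose too, so I see little gain for fecal outcomes. Cellulose would add fecal bulk and could dilute the acids you are measuring.

That leaves the mixing. Dextrose dissolves whereas raw starch stays suspended, which might give the code away in a cup of water but should be hard to spot in moist kibble. Temperature matters more, because water approaching 60 °C can begin to gelatinise potato starch, making it digestible and your test meal more like the control.

I would therefore use your dextrose as planned. For each control meal, weigh out 220 ÷ 2 = 110 g of kibble, moisten it with the same measured volume of water as the test meal, and stir in 2 g of dextrose from the coded container just before feeding. Use room-temperature water in both periods. I am confident this is a sound control, and I expect it to have no detectable effect of its own on fecal pH, short-chain fatty acids or 16S profiles.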